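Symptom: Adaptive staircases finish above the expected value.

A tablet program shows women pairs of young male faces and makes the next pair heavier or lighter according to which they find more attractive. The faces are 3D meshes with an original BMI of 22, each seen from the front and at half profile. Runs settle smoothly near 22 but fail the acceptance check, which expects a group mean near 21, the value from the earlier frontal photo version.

The usual response is to recruit fresh observers or rebuild the weight transform from other men. Both tend to move the optimum only slightly, and both leave the doubtful benchmark in place. Faces presented in two 3D views are typically preferred around one and a half BMI units heavier than frontal photos, so the program may be working correctly.

Remedy: Replace the target with one from two-view 3D data. If none exists, provisionally use the photo target plus 1.4. Next, run photo and mesh staircases on the same observers in randomized blocks. The mean of their mesh-minus-photo endpoints is your local correction. Compare each format with 22 on its own, and do not discard observers for failing to slim the meshes.

Start staircases from both heavy and light values. Convergence on the same weight helps distinguish a real preference from random choices that wander around the start.

The suggested correction is tentative and comes from slider adjustments of young white men's faces. Rely on your paired measurement once you have it.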